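How much can I trust a negative? I've been reading about kidney chips, where injury is tracked by a protein, KIM-1, released into the outflow. Certain compounds kill the cells without raising it, possibly by suppressing its shedding. A control toxicant can work perfectly while this goes unnoticed.

Then there are fungal matings, where fusion is counted through colonies inheriting both parents' drug resistances. Some mutants fuse perfectly well but yield few colonies, probably because the products stall or die. In each case, the thing of interest happens, but the step that would announce it doesn't.

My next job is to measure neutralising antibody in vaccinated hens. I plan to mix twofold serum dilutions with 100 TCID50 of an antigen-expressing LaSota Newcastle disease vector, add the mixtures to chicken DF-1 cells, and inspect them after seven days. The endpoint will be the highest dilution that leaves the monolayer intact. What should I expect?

Virus escaping the antibody is my equivalent of injury or fusion, and monolayer damage is my marker or colony. Since I count an undamaged well as protected, missing infection will make the sera look stronger. LaSota vectors may leave no discernible mark on DF-1, so even unvaccinated hens could appear immune. Virus-only wells would look healthy too, and the run would be worthless.

The kidney and fungal work calls for a more direct measurement, but I can keep my readout by changing cells. HEK293 won't do, since a vaccine construct may cause only scattered rounding there even when a GFP vector reads well. I'll use adherent Vero in serum-free VP-SFM with 1 µg/mL TPCK-trypsin, and establish the challenge dose on those cells. On days 4 and 7, I'll score aggregates and monolayer disruption. Virus-only wells containing the actual construct should show both clearly against trypsin-matched mocks, and because serum can inhibit trypsin, I'll trust only dilutions at which virus mixed with antibody-free hen serum does too.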